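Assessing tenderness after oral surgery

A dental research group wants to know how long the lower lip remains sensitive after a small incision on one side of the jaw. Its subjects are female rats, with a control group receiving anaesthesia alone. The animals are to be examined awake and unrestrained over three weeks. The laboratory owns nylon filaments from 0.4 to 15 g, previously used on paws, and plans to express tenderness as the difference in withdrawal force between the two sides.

Rats investigate objects approaching the face, so they must be kept occupied. Feeding does this and exposes the chin, but thresholds during feeding average about 16–32 g. The filament set must therefore extend to 40 g.

1. Spend about 12 days teaching each rat to rear and eat sweet biscuit continuously from your fingers. Remove it at once after snatching, which resembles withdrawal. A timid rat may need a cagemate present.
2. With ethical approval, fast rats overnight, test in the home cage and feed them afterwards. Keep fasting and rewards constant, and skip the first postoperative day.
3. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments. Starting at 8 g, press perpendicular to the skin, away from the midline, until the filament just bends.
4. Count a flinch or fast withdrawal as positive, and slow turning or sniffing as negative. Repeat doubtful trials.
5. Go down after positives and up after negatives, collecting six responses around threshold per side. Assign and flag 40 g if nothing evokes withdrawal.
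6. Calculate grams as 10^(X + kδ), where X is log10 of the final force, δ is 0.20 and k is Dixon's tabulated value.
7. Obtain three baselines before surgery. Expect to exclude about one rat in twenty for refusing food or consistently responding to the weakest filament.

Interpret each side against its own baseline and the controls before subtracting one from the other. After nerve constriction, the uninjured threshold can roughly double while the injured side stays unchanged, creating a gap that resembles tenderness.

Experience with this method is limited to male rats with nerve injuries. For females with incisions, confirm that baselines fit the range and watch for drift on the intact side. Monitor eating too, because a sore mouth or an appetite-altering drug could distort the readings.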